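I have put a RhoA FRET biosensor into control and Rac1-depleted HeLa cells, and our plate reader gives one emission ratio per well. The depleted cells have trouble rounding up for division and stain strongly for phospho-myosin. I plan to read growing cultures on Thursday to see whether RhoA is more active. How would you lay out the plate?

Reading growing wells is standard, but it averages over the cell cycle just as a lysate does, and can bury a rise limited to G2. For both lines, include vehicle wells, G1/S wells given a double 2 mM thymidine block, and G2 wells given about 9 µM RO-3306 for 16–20 hours. Read before washout so that neither line enters mitosis, subtracting matching sensor-free blanks. Confirm enrichment by DNA content, then compare lines within each treatment. Evidence for G2 specificity is thin, so also image untreated single cells approaching division.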